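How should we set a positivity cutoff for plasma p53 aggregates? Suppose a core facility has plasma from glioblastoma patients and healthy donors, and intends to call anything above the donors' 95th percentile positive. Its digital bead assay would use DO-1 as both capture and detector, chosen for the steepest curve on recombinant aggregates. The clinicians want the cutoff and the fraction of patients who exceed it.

Settle the antibody pair before calculating either number. With DO-1 in both positions, healthy donors can read nearly as high as patients. Their 95th percentile could then exceed most patient values and make the marker look useless. A recombinant curve cannot expose this, because it contains no plasma background.

1. Retain DO-1 capture, but detect with biotinylated PAb240, whose epitope is exposed when p53 unfolds.
2. Mix 20 µL plasma with 80 µL diluent. Use 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase.
3. Run donors and patients together, and assess how far apart their distributions lie. Expect patient signal to drop about sixfold while separation improves greatly.
4. Keep the occasional high donor in the reference set. Such readings still occur with this pair, and deleting them would flatter the cutoff.

A positive result is not specific to glioblastoma, since IDH-mutant gliomas and lung or breast cancers with brain metastases also raise the signal. Derive the percentile and the positive fraction from the DO-1/PAb240 readings alone.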